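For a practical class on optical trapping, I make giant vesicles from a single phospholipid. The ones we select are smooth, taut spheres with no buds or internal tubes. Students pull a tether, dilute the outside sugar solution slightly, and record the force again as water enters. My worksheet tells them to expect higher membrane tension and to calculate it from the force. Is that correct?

**Best answer:** Yes, it is. Swelling can leave tension unchanged when a surface has folds to open, as leukocytes do, although reports on cells conflict and each type needs testing. Your vesicles are already taut and have no buds or tubes, so incoming water must stretch the bilayer and raise its tension.

Go ahead with T = F²/(8π²κ), where F is tether force and κ is your lipid's bending rigidity. Have students confirm the rise from their two readings. Keep the dilution slight, since bilayers rupture after stretching by only a few percent.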